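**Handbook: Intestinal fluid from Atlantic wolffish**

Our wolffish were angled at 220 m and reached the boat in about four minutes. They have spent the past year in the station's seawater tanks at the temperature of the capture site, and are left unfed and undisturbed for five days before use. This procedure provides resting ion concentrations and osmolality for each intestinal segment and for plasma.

Gut fluid is swallowed seawater, modified by absorption and secretion. Rapid hauling can apparently force in extra seawater and mimic an absorption gradient in newly landed fish. After a year in tanks, ours retain none of that water, so sample normally.

1. Net, bleed and euthanise promptly, because prolonged handling alters plasma.
2. Clamp and drain segments separately to prevent mixing.
3. Centrifuge before measuring ions and osmolality, because solids interfere.
4. Compare segments within each fish, since those samples are related, and report the results as resting values at surface pressure.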